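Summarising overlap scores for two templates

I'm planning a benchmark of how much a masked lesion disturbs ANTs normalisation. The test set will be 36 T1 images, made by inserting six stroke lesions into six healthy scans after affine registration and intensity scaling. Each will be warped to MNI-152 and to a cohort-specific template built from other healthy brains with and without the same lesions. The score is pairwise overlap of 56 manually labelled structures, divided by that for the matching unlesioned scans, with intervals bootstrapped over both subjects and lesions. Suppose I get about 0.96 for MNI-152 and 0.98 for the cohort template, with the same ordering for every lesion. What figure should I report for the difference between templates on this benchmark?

Each score is the fraction of unlesioned overlap retained after inserting and masking a lesion. MNI-152 therefore loses about 4% and the cohort template about 2%, each against its own baseline.

Pasted lesions lack the ventricular enlargement and tissue displacement of real strokes, and the cohort template contains the same lesions as the test images. Both features could affect how well the advantage carries over to patients. Neither alters the difference on this benchmark, however, because those conditions define it, and insertion is what provides a matched unlesioned reference.

The 36 images are also not independent, since they derive from six brains and six lesions. Bootstrapping over both addresses this, although the interval will be approximate with so few of each. The consistent ordering shows that no single lesion is responsible for the direction of the effect.

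The figure to report is a difference of about 0.02 in normalised overlap, or two percentage points, in favour of the cohort template (0.98 versus 0.96). Its interval should come from the paired difference, using the same resampled subjects and lesions for both templates. It describes reduced disturbance by these simulated lesions, rather than a difference in absolute registration accuracy.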